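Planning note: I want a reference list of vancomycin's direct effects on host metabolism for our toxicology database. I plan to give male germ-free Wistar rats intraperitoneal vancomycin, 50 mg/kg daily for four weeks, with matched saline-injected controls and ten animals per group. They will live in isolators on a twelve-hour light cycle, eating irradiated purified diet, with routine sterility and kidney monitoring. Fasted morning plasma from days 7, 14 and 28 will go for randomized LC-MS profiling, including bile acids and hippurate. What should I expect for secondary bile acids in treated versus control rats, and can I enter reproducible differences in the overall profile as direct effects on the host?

I start with the bile acids. Deoxycholate and lithocholate arise through bacterial 7α-dehydroxylation, so germ-free rats should have essentially none, with or without vancomycin. The fall seen in conventional animals cannot occur here. I expect mainly taurine-conjugated cholate and muricholates, with any ursodeoxycholate potentially made by the host. Appreciable deoxycholate would suggest contamination, a dietary trace or misannotation. Hippurate should also be low in both groups on purified diet.

If an entry later proved wrong, my first suspect would normally be an effect on gut bacteria, since even injected drug can reach the intestine in small amounts. With no microbiota and routine sterility monitoring, that route is closed. Purified diet leaves little room for dietary microbial products, and both groups eat it anyway. Saline injections, fasted morning sampling and randomized runs cover handling, feeding time and instrument drift.

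Kidney injury is the next candidate, because reduced clearance shifts many plasma metabolites. This dose is modest for a rat, and renal monitoring should reveal substantial damage. Any such change would also still be an action of vancomycin on the host. So would local peritoneal irritation. The design supports direct in the sense of microbiota-independent, though it does not identify a molecular target.

Could the most reproducible differences simply be the drug? Vancomycin, its degradation products and their adducts would occur only in treated plasma. However, its half-life in rats is short relative to daily dosing, and its multiply charged ions and two-chlorine isotope pattern are distinctive. Ordinary metabolite identification should keep these off the list.

I see little risk of mistaking a microbial effect for a host one, so I would go ahead. I expect secondary bile acids to be absent or near the detection limit in both groups, and I would enter reproducible changes in identified endogenous metabolites as direct host effects in germ-free male rats at this dose and route, with the kidney findings alongside.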